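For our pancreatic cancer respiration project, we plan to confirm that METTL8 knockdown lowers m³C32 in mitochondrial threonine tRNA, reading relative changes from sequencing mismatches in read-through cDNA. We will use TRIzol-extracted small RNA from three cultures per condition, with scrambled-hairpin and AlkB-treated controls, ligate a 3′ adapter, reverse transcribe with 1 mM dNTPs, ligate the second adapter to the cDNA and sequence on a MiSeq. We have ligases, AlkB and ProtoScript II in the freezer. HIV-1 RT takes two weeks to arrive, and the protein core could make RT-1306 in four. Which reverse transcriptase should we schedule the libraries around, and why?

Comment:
We need an enzyme that crosses m³C32 often enough, and miscopies it often enough, for a decrease to show. The methyl group blocks normal pairing, and ProtoScript II, as an MMLV derivative, will probably stop there on many molecules. HIV-1 RT tolerates damaged templates better, and RT-1306 was evolved to cross m¹A, so waiting is tempting. But better bypass does not guarantee a higher mismatch fraction at m³C, and our 1 mM dNTPs already favour insertion and extension at a blocked base.

Would the stops leave us too few reads? Mitochondrial threonine tRNA is a small part of the small RNA pool, but a million reads per library should still give us something like thousands from it, so even modest bypass should provide useful coverage. Because we ligate the second adapter to the cDNA, we also keep truncated products, and molecules that stall at the site remain visible.

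Other modifications could get in the way. Coming from the 3′ end, we meet position 37 first, but in this tRNA it carries t⁶A, which is generally passable. The more obstructive ms²i⁶A belongs to METTL8's other substrate, the serine tRNA. Methylation at position 9 comes after we have copied position 32, so stopping there costs us nothing.

Then there is bias. Unmodified molecules read through more easily, so our mismatch fraction will understate occupancy and need not track it linearly. That would matter if we wanted absolute stoichiometry. We only want to know whether knockdown lowers the modification, and with one enzyme throughout, less m³C should still mean fewer mismatches. AlkB treatment shows how much of that signal depends on methylation, and three cultures per condition give us the scatter against the scrambled hairpin.

None of this justifies a wait of two or four weeks. We are reasonably sure the freezer enzyme will resolve a substantial decrease, so we will schedule the libraries now around ProtoScript II, with the controls as planned, and report the result as a relative change.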